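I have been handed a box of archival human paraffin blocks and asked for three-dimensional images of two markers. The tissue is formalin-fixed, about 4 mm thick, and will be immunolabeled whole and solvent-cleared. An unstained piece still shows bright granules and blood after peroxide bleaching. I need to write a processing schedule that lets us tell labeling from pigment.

On slides I would quench with copper after staining, but in cleared blocks that suppresses the labeling too. So copper goes before any antibody. After bleaching and washing, I will give three hours in 10 mM copper sulfate in 50 mM ammonium acetate, pH 5, in darkness, then two hour-long PBS washes and one overnight. The suppression lasts through weeks of processing. Since labs report mixed results, I will first image matched pieces with and without copper, including no-primary controls, at identical settings. Pigment should fade while background-subtracted signal holds.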